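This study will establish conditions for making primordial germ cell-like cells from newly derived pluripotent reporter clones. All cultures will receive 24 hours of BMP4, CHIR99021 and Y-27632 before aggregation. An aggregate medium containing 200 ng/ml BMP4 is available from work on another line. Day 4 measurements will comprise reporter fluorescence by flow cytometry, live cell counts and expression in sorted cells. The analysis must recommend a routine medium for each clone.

Conditions. Aggregate BMP4 will be compared at 0, 10, 50 and 200 ng/ml, with every dose equally replicated across independent inductions. Zero is eligible for selection. Following exposure to BMP4 and a WNT agonist, additional BMP4 can reduce induction in some lines, so the inherited dose cannot be presumed best.

Gating. Thresholds will come from undifferentiated and reporter-free cells. BMP4-free aggregates will never define a gate or be subtracted as background, since either step could remove the strongest true response.

Outcomes. We will report percentage positive and yield, calculated as positive fraction multiplied by live cells per aggregate. Both will inform selection. No model will force the response to rise initially, because it may decline from zero onward.

Identity. Sorted cells from the selected condition must express SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2.

Interpretation. Support for omitting aggregate BMP4 is limited, so each clone will be assessed separately. An optimum at zero will not establish BMP independence, as every culture received BMP4 beforehand. Marker expression will not establish an ability to form gametes.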